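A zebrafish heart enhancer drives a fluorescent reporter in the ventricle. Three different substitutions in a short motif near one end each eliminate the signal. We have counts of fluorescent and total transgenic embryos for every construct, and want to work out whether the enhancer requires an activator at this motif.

Fluorescence reports the output of the whole enhancer. As rough bookkeeping, write output = C × max(0, B + A − R). Here A is the motif's input, R is neighboring repression, B is the remaining input, and C falls from one to zero if local damage disables the assembly.

A substitution gives silence if A was essential, if R now cancels B, or if C collapses. Every substitution can do the same thing, so their agreement cannot separate these cases.

Removing the neighborhood eliminates A, R and the damaged region, leaving B. Therefore, truncate past the motif at two nested endpoints and score both beside wild type. Reduced expression supports activating input, although neighbors were also lost. Retained expression shows that the remainder can work.

In that case, probe C by inverting 50–80 bp around the motif, with and without a substitution, using two sets of breakpoints. Rescue supports disruption if the unmutated inversion works. Evidence for this mechanism is thin, so before dismissing A, especially without rescue, probe R. Mutate neighboring sites alone and with the substitution. Increased or restored expression suggests a repressor.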